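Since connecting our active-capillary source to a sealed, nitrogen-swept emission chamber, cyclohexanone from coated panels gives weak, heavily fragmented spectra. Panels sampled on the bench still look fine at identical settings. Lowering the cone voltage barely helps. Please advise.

The likeliest cause is the dry nitrogen. Bench air supplies water for gentle protonation, whereas in dry gas an ion at m/z 29, probably N₂H⁺, can take over. It protonates small ketones with enough excess energy to fragment them, which would explain why lowering the cone voltage barely helps. To check this on your source, scan a chamber blank from about m/z 10 and look for 29 in place of the water clusters at 37 and 55.

1. Add humidity first. Tee nitrogen bubbled through pure water into the line between chamber and source, aiming for 30 to 50% relative humidity in the mix, and allow about ten minutes to settle. Adding it there leaves the panels' emission conditions unchanged. If m/z 99 recovers relative to fragments such as 81, you have your answer. Don't rely on 55, which is both a fragment and a water cluster. Bleeding in room air is a quick preliminary test.
2. Check the flow balance. The source draws a fixed flow, so a sealed chamber can shift its pressure. Supply 10 to 20% more gas than it takes and vent the excess just before the inlet.
3. Reduce the discharge voltage in small steps if fragmentation remains, because nitrogen and air have different optimum settings.
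4. If the spectrum is clean but still weak, suspect dilution or wall losses. Use a short inert line at 60 to 80 °C, and reduce the sweep if your protocol permits.

If humid nitrogen isn't enough, use humidified zero air as the make-up gas to get closer to bench conditions. Calibrate through the chamber at the final flow and humidity, since your bench response won't carry over.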